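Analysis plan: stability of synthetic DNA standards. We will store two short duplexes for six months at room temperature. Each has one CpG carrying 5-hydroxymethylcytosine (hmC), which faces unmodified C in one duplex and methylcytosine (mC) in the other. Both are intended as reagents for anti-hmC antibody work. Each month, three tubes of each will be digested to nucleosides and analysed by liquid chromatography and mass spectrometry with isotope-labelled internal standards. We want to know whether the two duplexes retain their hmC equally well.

The outcome will be the amount of hmC nucleoside relative to deoxyguanosine in each digest, expressed as a percentage of that duplex's starting value.

We considered whether the two designs can be measured on a common scale. That becomes a problem when hmC content is read from antibody binding to intact duplexes. The polyclonal Active Motif 39769, for example, binds short hmC/mC duplexes but barely binds hmC/C, so equal contents would look very different. Our readings, however, come from mass spectrometry of free nucleosides. After digestion, an hmC gives the same response whichever cytosine it used to face, and the eventual use of the standards has no bearing on that measurement.

The routine analysis therefore applies. We will divide each peak area by that of its internal standard, convert the ratios to amounts using calibration curves, and treat each tube as one replicate. We will then regress retained hmC on storage time, duplex type and their interaction, and report the difference in slopes with its 95% confidence interval, without adjustment for partner-dependent detection.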